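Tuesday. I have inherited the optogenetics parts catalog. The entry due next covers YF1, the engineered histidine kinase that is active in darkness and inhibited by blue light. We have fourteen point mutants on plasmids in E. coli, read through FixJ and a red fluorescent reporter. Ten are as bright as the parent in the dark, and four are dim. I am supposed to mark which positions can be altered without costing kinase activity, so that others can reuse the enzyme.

It is tempting to mark all ten as free to change. But brightness only tells me that enough FixJ was phosphorylated to drive the promoter. If the parent supplies far more than enough, a mutant could lose most of its activity and look identical. Plasmid expression may widen that margin. More wells would not help, and a blot measures amount without measuring speed. I need autophosphorylation rates.

First I'll confirm that the dark cultures were run beside parent and empty vector, and blot the dim four for abundance. The bright ten remain undecided and go first for purification, along with the parent and a control carrying alanine at the phosphoaccepting histidine. YF1 has no receiver domain of its own, so there is no aspartate to remove.

Working under safe light, I'll run a parent time course with [γ-32P]ATP to find the linear stretch. A late endpoint would just give me another ceiling. Then I'll label equal amounts of each protein at those times, separate them by SDS-PAGE, and read the autoradiograph and Coomassie stain. That needs at least three runs.

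For each lane, I'll calculate (label − background) / protein. The slope against time, divided by the parent's slope, is the catalog value.

A cutoff of 0.5 is arbitrary but usable if it lies outside the spread of my parent preparations. Bright and slow means the position matters and the cells concealed it. Bright with a normal rate means unimportant under these conditions. Dim, expressed and slow means important. Dim with a normal rate calls for phosphotransfer, phosphatase and localization tests. Any confidence interval crossing the cutoff leaves the entry open.

Weak proteins go over a size-exclusion column to check for aggregation. If a bright mutant seems completely dead in the tube, I should suspect my purification or detection limit.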